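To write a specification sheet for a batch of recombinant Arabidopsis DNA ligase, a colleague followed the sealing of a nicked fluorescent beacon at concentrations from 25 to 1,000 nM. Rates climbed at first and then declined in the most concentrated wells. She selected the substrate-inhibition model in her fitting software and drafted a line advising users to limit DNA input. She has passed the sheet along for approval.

Hold that advice until the decline has been checked on a gel. Concentrated beacon can brighten late while ligation proceeds normally, producing a meaningless Ki. Run brief, matched reactions with labelled, quencher-free DNA at every concentration, and compare nanomolar product rather than percentage joined. Retain the inhibition model only if product falls too.

Meanwhile, remeasure densely at roughly 10–225 nM and fit an ordinary hyperbola, even if coverage ends around twice Km. The beacon's limit may be near 300 nM, but that is weakly documented, so let lags in her traces determine the cutoff.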